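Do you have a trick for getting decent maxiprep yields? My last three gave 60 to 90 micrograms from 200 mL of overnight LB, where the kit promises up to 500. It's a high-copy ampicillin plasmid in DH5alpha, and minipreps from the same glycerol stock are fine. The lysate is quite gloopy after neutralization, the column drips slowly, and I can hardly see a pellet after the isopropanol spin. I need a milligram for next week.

You're most likely overloading the lysis. A lysate that stays gloopy after neutralization usually means too many cells or incomplete mixing, which traps plasmid and clogs the column. Use 100 mL of culture per column, or keep 200 mL and double all three lysis buffers.

Resuspend until no clumps remain, lyse for no more than five minutes, then add chilled neutralization buffer and invert until the liquid is thin with fluffy white flakes. Don't vortex. Spin at 15,000 g or more for 30 minutes, or filter, and load only clear lysate.

You may also be losing the pellet, which is glassy and slips easily. Add 0.7 volumes of room temperature isopropanol, mark the tube, and spin at 15,000 g for 30 minutes at 4 °C. Keep the supernatant until you've measured the yield. Measuring the eluate beforehand tells you whether the loss comes before or during precipitation.

Start from a fresh colony and grow for 14 to 16 hours in 100 µg/mL carbenicillin, since ampicillin selection fades. Miniprep 2 mL of that flask before committing a column, as a poor yield there points to the culture.

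For your milligram, plan on three or four columns at 300 to 400 µg each, trying one first. Alternatively, one megaprep from 500 mL should cover it.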